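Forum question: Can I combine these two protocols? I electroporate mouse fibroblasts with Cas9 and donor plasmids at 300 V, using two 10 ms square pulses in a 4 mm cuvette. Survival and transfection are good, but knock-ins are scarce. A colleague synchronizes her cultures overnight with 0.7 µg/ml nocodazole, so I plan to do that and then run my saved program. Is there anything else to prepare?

Best answer: A quick attempt would probably kill most of your cells, and you might blame the drug or the donor. Overnight nocodazole makes fibroblasts much more sensitive to pulses, so your saved voltage needs lowering.

Arrest for 15 hours and start at 250 V, keeping both pulses, 10 seconds apart. Most cells should survive that. Test arrested cells at 225, 250 and 300 V, and divide each next-day live count by that of an equally seeded, arrested, unpulsed control. Keep the setting giving the most live transfected cells.

Pretreatment adds little knock-in, though. Putting the drug in the cuvette with untreated cells may raise apparent knock-in about fourfold. Include 7 µl of 2.5 mg/ml stock in 250 µl total (70 µg/ml), use your usual program, plate in drug-free medium, and change it after 15–18 hours.

This rests on one reporter line, and other labs' results are mixed, so try it beside a matched DMSO control first. After about ten days, confirm insertion by PCR and sequencing across both junctions.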